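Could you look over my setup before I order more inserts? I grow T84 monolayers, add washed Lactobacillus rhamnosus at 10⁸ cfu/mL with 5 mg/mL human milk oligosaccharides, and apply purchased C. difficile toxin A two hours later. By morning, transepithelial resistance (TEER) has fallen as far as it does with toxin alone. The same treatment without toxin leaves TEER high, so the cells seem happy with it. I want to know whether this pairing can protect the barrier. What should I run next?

Most people would add more bacteria, but you should go down to about 10⁵ cfu/mL. Joint protection can peak there and disappear above 10⁷. Small inocula multiply overnight on the oligosaccharides, whereas large ones become dense regardless, which may be part of the reason. Your toxin-free wells cannot clear the dose, because overloaded monolayers can look healthy until challenged.

Run tenfold steps from 10³ to 10⁸ cfu/mL with toxin, each with and without oligosaccharides. Include oligosaccharides alone, toxin alone, and toxin with 20% MRS broth as a protective reference.

Take R as final TEER divided by baseline, and calculate percent protection as 100 × (R_test − R_toxin)/(R_reference − R_toxin). Choose the inoculum where the pair most exceeds the sum of its separate effects.

Keep yellow wells in the analysis, since protective cultures can reach pH 5, and avoid adding buffer, which might interfere. The evidence for 10⁵ is narrow, so extend the series if your peak falls at either end and confirm it on a fresh passage.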